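The small pellet left by gently spinning ground-up worms usually goes in the bin. Without detergent, however, it contains membranes and their attached proteins. If a mutant sends more of a protein into that pellet, the remaining liquid suggests a shortage, although the animal has as much as ever.

Rinsing can deceive as well. In mice with cerebral malaria, brains flushed before sectioning show little clotting at a stage when live imaging reveals moving clots, probably because loose ones wash away. Either way, something seems scarce after a preparation that tends to leave it out.

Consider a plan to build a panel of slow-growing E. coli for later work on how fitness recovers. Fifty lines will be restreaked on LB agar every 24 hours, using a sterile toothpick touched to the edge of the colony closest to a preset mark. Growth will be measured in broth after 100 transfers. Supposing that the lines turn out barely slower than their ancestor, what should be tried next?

Before adding months of transfers, examine what each one excludes. The edge corresponds to the cleared liquid or the flushed brain, and the colony's interior to the material lost. Cells probably reach and hold the advancing front by dividing quickly, which would work against the very mutants wanted. In this system, edge picking understates the decline in growth, so a disappointing panel need not mean that harmful mutations are rare.

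Unlike a pellet, the missing portion cannot be measured afterwards and added back, because each transfer determines the ancestry of all later cells. Nor is moving to the center neutral. It gives slower lines, but also more stress-tolerant ones, which would complicate the recovery work.

Any habitual picking spot imposes selection, so restart with whole colonies. Keep the preset mark, lift the complete 24-hour colony without touching its neighbors, and disperse it thoroughly by vortexing in 1 mL of phosphate-buffered saline. Streak at once, at a dilution piloted to give well-separated colonies. Expect growth rates between those of edge-picked and center-picked lines.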